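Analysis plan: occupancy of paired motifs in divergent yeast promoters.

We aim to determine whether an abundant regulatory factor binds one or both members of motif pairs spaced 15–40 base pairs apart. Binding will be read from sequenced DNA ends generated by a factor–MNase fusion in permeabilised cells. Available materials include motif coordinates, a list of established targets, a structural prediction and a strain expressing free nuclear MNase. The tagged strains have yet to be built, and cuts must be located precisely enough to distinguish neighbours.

**Constructs.** Primary analyses will use the full linker of approximately 33 residues, with triple FLAG, joined to MNase residues 83–231. We will not shorten it for precision, because a flexible terminus makes trimming largely ineffective and a terminus distant from DNA may make it fatal to the signal. We will assess both ends in the predicted structure and vary the tagged end if another pattern is needed. This default has limited supporting evidence, so any shorter design will be judged against a matched long one.

**Acceptance.** Before further strain construction, fusions must produce calcium-dependent smearing by about 2.5 minutes, clearly exceeding free MNase. Normal growth and intact protein will not suffice.

**Timing.** From a 10–60 second series, we will select the point with the highest signal over background at established targets.

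**Signal.** Per-base end counts will be multiplied by genome size divided by mapped fragments, and identically scaled control counts subtracted.

**Interpretation.** Strong, unpaired motifs, aligned by orientation, will define the one-site profile. Pairs will be read against it, since one site can yield multiple peaks, and key assignments tested by mutating motifs individually.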